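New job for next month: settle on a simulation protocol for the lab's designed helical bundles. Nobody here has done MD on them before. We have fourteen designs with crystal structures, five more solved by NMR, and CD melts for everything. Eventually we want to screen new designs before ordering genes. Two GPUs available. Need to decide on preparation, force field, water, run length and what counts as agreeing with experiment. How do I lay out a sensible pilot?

I'll test one conventional protocol on six designs, asking whether it preserves known structures and separates stable designs from weak ones.

1. I'll choose four crystal and two NMR designs spanning the melting range, reserving the other thirteen for validation. Any failed designs become negative controls.
2. I'll start from design or predicted models, since screening will have to. Preparation means matching the construct, pH and salt, adding 12 Å of water, minimising and releasing restraints over 2 ns.
3. My default is ff19SB with OPC, at 298 K and 1 bar, with PME and 4 fs steps using hydrogen mass repartitioning. CHARMM36m with its modified TIP3P is the fallback if known structures drift. I'll switch only for a clear gain across designs and criteria, since variation between proteins can exceed the force field effect.
4. Three 200 ns runs each total 3.6 µs, or six days if each GPU manages 300 ns daily.
5. I'll fix the criteria beforehand: core backbone RMSD under about 2 Å from experiment, retained packing, and roughly 95% of NOE bounds met within 0.5 Å after r^-6 averaging. NOEs are ensemble averages, so I'll pool the three runs before scoring, then check the largest violations for misassignments.
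6. Even poor designs may survive at room temperature, so I'll add fixed-volume runs at 400 and 450 K and compare contact loss with CD melting temperatures by rank only.

Then I'll freeze the protocol and test the reserved designs. If MD ranks them no better than AlphaFold confidence or Rosetta scores, I'll screen with those and save MD for examining finalists.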